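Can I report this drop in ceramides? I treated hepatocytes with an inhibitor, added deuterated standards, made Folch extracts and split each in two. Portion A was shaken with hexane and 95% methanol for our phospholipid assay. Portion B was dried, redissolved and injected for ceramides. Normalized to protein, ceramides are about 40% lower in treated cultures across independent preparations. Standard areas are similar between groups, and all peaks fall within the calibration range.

Yes, you can analyze and report it in the ordinary way.

The step that would make a lipid analyst pause is the hexane wash. When ceramides are read from the methanol layer of a 2:1 hexane/methanol partition, water strongly reduces their recovery. Expect roughly a quarter less signal with 2% water than with dry methanol, and less than half the signal with 5%. Phospholipids stay put, so they give no warning. Anyone needing ceramides from that layer should start at 2% water, which is enough to remove most triglyceride.

Your ceramide values come from portion B, though, which was separated off before that wash. It had no hexane layer to lose anything into. Portion A supplies only phospholipids, for which 95% methanol is suitable.

Divide each ceramide peak area by its internal standard area, convert it using your calibration, and normalize to protein. Treat the independent preparations as your replicates, and report the decrease with a confidence interval. You do not need a partition correction or a repeat with drier solvent.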